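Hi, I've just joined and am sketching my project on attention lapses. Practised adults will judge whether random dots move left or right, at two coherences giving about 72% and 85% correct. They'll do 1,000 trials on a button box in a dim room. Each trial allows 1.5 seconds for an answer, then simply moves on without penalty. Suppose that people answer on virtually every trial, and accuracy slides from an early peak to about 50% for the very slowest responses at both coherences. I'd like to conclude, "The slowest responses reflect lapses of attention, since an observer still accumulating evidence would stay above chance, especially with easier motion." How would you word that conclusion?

The argument that accumulation keeps accuracy above chance comes from the simplest diffusion model, with constant evidence quality, fixed decision bounds and unlimited time. There, a late response rests on as much evidence as an early one and is equally accurate. I need to see whether this task keeps those properties.

Evidence quality probably varies between trials, even at one coherence, because both the dots and the sensory response are noisy. Slow responses then come disproportionately from trials with weak or misleading evidence. That produces declining accuracy in an attentive observer, although by itself it wouldn't necessarily reach 50% at both coherences.

Time is also limited. I might dismiss the deadline because missing it costs nothing, but practised people answer on virtually every trial. Either they naturally finish well within 1.5 seconds or they have learned to commit before time runs out. If they lower their bound as the deadline approaches, the last responses are triggered by almost no net evidence. Some labs find that people lower their bound this way, while others don't. Easier motion doesn't rescue those trials: it makes them rarer, but those still undecided are precisely the ones where the evidence has cancelled out. Accuracy can therefore approach chance at both coherences while accumulation continues throughout.

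Could something duller explain the pattern? Button timing errors are too small, and although the slowest bin will be noisy with 1,000 trials, even a perfectly measured 50% would leave the same ambiguity. Lapses remain possible, but nothing here measures attention independently.

I'd write: "Accuracy fell to about chance for the slowest responses at both coherences. This does not by itself identify attention lapses, because an attentive observer whose decision criterion falls as the deadline approaches can produce the same pattern." I'm confident the original inference doesn't follow, though which mechanism operates remains unknown.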